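A molecule can be plentiful and still escape detection if the spot that a probe recognises is covered.

Clumps of huntingtin, the protein involved in Huntington's disease, can look hollow with one antibody and solid with another. The first antibody's binding site is probably less available in the interior, though nobody knows why.

Likewise, one antibody against the surface enzyme ADAM10 barely stains dying T cells, even as the enzyme's activity climbs. A lipid exposed during death probably draws the recognised patch against the membrane. In neither case does darkness establish absence.

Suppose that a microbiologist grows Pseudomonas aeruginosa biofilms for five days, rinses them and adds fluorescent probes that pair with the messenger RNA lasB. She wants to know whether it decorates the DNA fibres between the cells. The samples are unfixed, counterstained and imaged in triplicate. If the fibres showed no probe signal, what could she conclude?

Her probes, like those antibodies, need an exposed site, and a target attached to a partner may offer none. Here the partner is the fibre itself, so fibres carrying RNA can look as blank as fibres without it. She could not conclude that the message was missing.

In these biofilms, DNA shields matrix RNA from probes. Changing the recognition site, as one would with antibodies, may just find another covered stretch. She should instead loosen the cover before probing, using the DNA-cutting enzyme DNase I, free of RNase, for 30 minutes at 37°C. Too much destroys the fibres, so she should compare doses around 0.05–0.1 mg/mL, digest her negative controls identically, and choose the lowest that reveals RNA on unbroken strands.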